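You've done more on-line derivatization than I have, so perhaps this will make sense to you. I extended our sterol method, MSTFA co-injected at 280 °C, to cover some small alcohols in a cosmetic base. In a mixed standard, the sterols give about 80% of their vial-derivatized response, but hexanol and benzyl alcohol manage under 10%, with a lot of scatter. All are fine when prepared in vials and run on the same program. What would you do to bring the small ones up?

I'd give the small alcohols more time with the reagent. Most likely 280 °C is too hot for them: they and the MSTFA, which boils near 130 °C, flash off and are swept onto the column before reacting, whereas the sterols linger on the liner surface long enough to be silylated. Your vial results show that the TMS ethers survive and focus properly on this program.

The easiest fix is to have the autosampler add MSTFA to the sample vial, mix and wait. Start with 25 µL of MSTFA containing 1% TMCS per 100 µL of dry extract, and allow 10 minutes. Primary alcohols react readily at room temperature, and the sterols can finish in the inlet. Try it by hand first, and if the small ones recover, you have your method.

If it has to stay a co-injection, I'd try these in order:

- With a programmable inlet, inject at 50 to 60 °C, hold for 30 to 60 seconds, then ramp at about 2 °C/s to 280 °C. Keep the split closed until the sterols have transferred, about three to four minutes in all. Avoid solvent venting, which can take hexanol with it.
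- With a fixed temperature inlet, give the small alcohols their own run near 100 °C to keep MSTFA in the liner longer. Sterols won't transfer at that temperature, so bake out afterward and run a blank. Run splitless with low initial flow and no pressure pulse. Check that the combined sample and reagent vapor fits the liner, because backflash adds scatter.
- Improve contact by drawing the sample between two plugs of MSTFA with no air gaps, and use a single taper liner with deactivated wool.

A cooler inlet doesn't help on every setup, and conversion may stay partial, so compare replicates at a few temperatures against your vial standard.

To confirm the cause, look in full scan for free hexanol (m/z 56) and benzyl alcohol (79 and 108), shortening the solvent delay only as far as is safe. Large or tailing free peaks mean incomplete reaction. If both forms are missing, suspect backflash or an early split opening.

If it remains scattered, use your vial procedure, or measure these two underivatized on a wax column in a separate, MSTFA-free run. Either way, add a similar internal standard, such as 1-heptanol, and check a spiked base, since water, glycerol and glycols all compete for reagent.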